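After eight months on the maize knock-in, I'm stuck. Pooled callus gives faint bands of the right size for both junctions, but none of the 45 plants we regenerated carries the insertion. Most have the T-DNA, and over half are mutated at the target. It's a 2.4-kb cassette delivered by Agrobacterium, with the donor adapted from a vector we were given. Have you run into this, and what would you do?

It's a familiar pattern, and my best bet is that insertion is too rare for 45 plants to catch. Your nuclease works, but rates around one percent or lower are common in maize.

First check whether the inherited donor has guide target sites outside both arms. Without them it stays in the T-DNA and is a poor template, so add them. Also confirm that the arms match your genotype, run about 500 to 1,000 bp each, and leave no cuttable site after insertion.

The callus bands could also be PCR chimeras, formed when donor and genomic fragments prime each other. Run wild-type DNA spiked with donor plasmid at a similar copy number, using one primer outside the arm and one in the cassette. Bands there make the callus result unreliable, and sequencing won't distinguish them. If that control is clean, you probably have rare edited sectors, so test calli individually and subdivide positives before regenerating.

Consider adding a U6 promoter just outside the right arm, inside the guide sites, reading back through the donor. It can raise knock-in severalfold, perhaps by opening the duplex, even where a forward U6 at the left end does nothing. The benefit is uncertain in maize and may vary by locus, so compare both placements with your current donor in a transient assay if you can.

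For the next round, I'd use the excisable donor and plan on several hundred independent events, with Baby boom and Wuschel2 if transformation is limiting. Heat-inducible Cas9, with a selectable marker restored by donor excision, is worth including if you're rebuilding anyway. Confirm candidates by long PCR across the whole insertion.

If that fails, switch to bombardment, which delivers far more donor at the cost of messier integrations.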